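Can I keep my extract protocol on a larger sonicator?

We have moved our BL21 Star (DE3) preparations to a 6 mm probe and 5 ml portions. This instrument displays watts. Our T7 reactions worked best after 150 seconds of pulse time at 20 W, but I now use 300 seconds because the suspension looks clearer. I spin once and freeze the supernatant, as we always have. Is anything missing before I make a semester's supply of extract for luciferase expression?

Best answer: Revisit the decision to freeze directly, because you have doubled your lysis energy. The dose is watts × seconds of pulse time ÷ milliliters, so you have gone from 600 to 1,200 J/ml.

BL21 Star does well without further treatment at its optimal dose. At about double that dose it loses activity, even for T7 expression, and a warm incubation called run-off helps recover it.

For new batches, return to 150 seconds and freeze directly, which is usually best. For anything already sonicated for 300 seconds, add DTT to 3 mM and spin at 12,000 × g for 10 minutes at 4°C. Hold the supernatant at 37°C for one hour, spin again, and flash-freeze the new supernatant. Recovery may be partial.

The evidence is limited, and doses do not transfer exactly between probes, so check yours. Prepare extracts at 300, 600, and 1,200 J/ml, each with and without run-off, and measure soluble luciferase in triplicate. Expect the ratio of treated to untreated yield to exceed one at the highest dose.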